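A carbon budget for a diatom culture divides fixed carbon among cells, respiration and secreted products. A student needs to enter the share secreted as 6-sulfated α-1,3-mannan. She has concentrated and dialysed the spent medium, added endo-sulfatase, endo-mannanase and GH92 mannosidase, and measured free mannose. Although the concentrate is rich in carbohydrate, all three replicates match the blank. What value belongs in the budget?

Dialysed exudate retains other polymers and can completely block enzymes that digest pure mannan well. Her result is therefore inconclusive, and she cannot enter zero. She should first enrich the mannan by anion exchange, starting with a 1.35 M NaCl wash and a 2.5 M elution, then desalt and digest. Because the products are mostly mannose-6-sulfate, she must add an exo-acting sulfatase before measuring mannose. The calibrated, recovery-corrected amount can then be converted to carbon. A negative counts only if pure mannan spiked into the purified sample gives its expected signal.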